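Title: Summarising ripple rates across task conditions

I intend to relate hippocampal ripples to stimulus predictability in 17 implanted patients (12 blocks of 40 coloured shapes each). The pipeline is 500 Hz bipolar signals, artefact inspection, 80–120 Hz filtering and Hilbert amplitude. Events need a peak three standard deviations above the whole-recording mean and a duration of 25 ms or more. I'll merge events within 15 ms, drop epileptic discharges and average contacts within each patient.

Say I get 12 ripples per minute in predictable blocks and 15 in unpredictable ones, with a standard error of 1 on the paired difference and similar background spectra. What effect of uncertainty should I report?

The difference is 3 ripples per minute, so I want to know whether the detector could have produced it. Filters and thresholds certainly determine which events count, and another reasonable choice could move both absolute rates considerably. Here, though, a single whole-recording threshold applies to both conditions on each contact, so its strictness alone should not favour either. The dangerous case would be higher background activity at 80–120 Hz in unpredictable blocks, because even a modest shift can produce many more threshold crossings. The similar background spectra argue against that. Rerunning with a stricter threshold would be a useful sensitivity check, and I would expect lower rates with the same direction of effect.

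I also wonder about residual epileptic discharges, which can ring through the filter. After inspection and exclusion, the leftovers would have to contribute about 3 extra events per minute specifically in unpredictable blocks to explain everything. That is a fifth of all events in those blocks, and nothing here suggests such selective contamination.

With 17 patients, a difference of 3 and a standard error of 1 give t(16) = 3.0, a two-sided p of about 0.008, and a 95% confidence interval of 3 ± 2.12. I would report that uncertainty was associated with an increase of 3 ripples per minute (95% interval 0.9 to 5.1), from 12 to 15, or 25% above the predictable rate, stating the detection criteria alongside it.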